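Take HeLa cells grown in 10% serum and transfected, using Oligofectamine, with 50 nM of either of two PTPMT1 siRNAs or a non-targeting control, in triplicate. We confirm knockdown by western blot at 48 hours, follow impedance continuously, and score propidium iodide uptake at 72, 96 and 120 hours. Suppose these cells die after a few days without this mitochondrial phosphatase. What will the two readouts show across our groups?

Impedance rises as attached cells spread and multiply over the electrodes, and falls as they round up or detach. Propidium iodide enters only once the plasma membrane fails. Since existing PTPMT1 must turn over after its message is silenced, both effects will be delayed.

Could transfection and five days of culture cause the death themselves? Oligofectamine with 50 nM siRNA is usually well tolerated by HeLa cells, and our non-targeting wells share the same treatment and culture time. Any mild toxicity or late crowding will appear in that baseline, and would not explain extra death with two separate PTPMT1 sequences.

We therefore expect all traces to rise together for roughly two days. Controls should continue towards a plateau, with low propidium iodide uptake that may creep up by day five. Both knockdown traces should flatten and then fall, while uptake rises modestly above control at around 72 hours and clearly by 96 and 120 hours. The siRNA giving deeper knockdown will probably act sooner.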